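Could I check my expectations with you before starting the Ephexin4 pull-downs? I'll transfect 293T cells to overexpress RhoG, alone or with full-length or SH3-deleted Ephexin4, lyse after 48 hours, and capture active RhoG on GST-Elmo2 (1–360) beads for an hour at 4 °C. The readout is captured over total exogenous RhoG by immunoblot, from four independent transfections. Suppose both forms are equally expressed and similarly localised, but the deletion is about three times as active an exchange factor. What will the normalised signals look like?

If I imagine this giving the wrong answer despite even expression and clean blots, I end up at the hour on the beads, because the inputs cannot show whether RhoG changed its nucleotide after lysis. Elmo can bind Ephexin4 and relieve its autoinhibition, so the bait might activate full-length protein and narrow the difference. But that would require substantial fresh GTP loading in a cold lysate in which enzyme, substrate and nucleotide are all heavily diluted. With roughly 5 to 10 mM magnesium and no added GTP, I expect little of it. Some hydrolysis will occur too, but with prompt, matched handling it should reduce the signals by similar proportions.

I also wonder about a ceiling. Overexpressed RhoG can outstrip RhoGDI and show appreciable basal activity, and the GTP-bound fraction levels off as exchange accelerates. To erase a threefold difference, full-length Ephexin4 would have to activate nearly all the RhoG or fill the beads, which seems unlikely for an autoinhibited form with excess bait. Some compression is likely, though. If full-length gave 20% GTP-bound RhoG, tripling total exchange would give about 43%. A GTPγS-loaded aliquot would show the available headroom.

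So I expect the straightforward order: RhoG alone lowest but detectable, full-length Ephexin4 higher, and the SH3 deletion clearly highest. My rough estimate for the deletion is 1.5 to 2.5 times the full-length signal. I would go ahead as planned, reading the ratio as RhoG activation in cells without expecting it to reproduce the threefold catalytic difference exactly.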